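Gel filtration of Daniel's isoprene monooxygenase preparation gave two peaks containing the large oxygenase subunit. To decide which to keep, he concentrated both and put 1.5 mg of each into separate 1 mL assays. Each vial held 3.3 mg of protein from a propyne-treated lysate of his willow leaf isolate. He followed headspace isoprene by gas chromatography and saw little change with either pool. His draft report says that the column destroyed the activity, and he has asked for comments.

Isoprene disappears in these vials only when the added oxygenase works with reductase, ferredoxin and coupling protein from the lysate. Adding more oxygenase brings no more of those partners, and a surplus probably traps them in incomplete complexes. The total rate can then drop to background. Daniel used about 0.45 mg per mg of lysate protein, when even 0.25 can be too much, so his data cannot show that the column did any harm. He should repeat the test, changing the dose above all.

1. Measure the lysate protein again and fix it at 3.3 mg per 1 mL assay.
2. Treat the lysate for 15 minutes at pH 7 with 1% headspace propyne, 5 mM NADH and 5 mM DTT, then replace the headspace.
3. For each pool, set up about 0.08, 0.17, 0.33 and 0.66 mg of oxygenase. These bracket the starting ratio of 0.1 mg per mg.
4. Include a buffer blank, inhibited lysate alone, and mock-treated lysate with and without 0.66 mg of each pool. Slower uptake with the addition would show that the preparation inhibits.
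5. Introduce about 200 ppmv isoprene, equilibrate at 30 °C, start with NADH, and sample every 3 minutes for 15 minutes.
6. Calculate (rate with oxygenase − inhibited lysate rate) / mg of oxygenase, using only doses that give a proportional rise. This specific activity is apparent, because it depends on partner supply.

If a pool still does nothing, he should reduce the dose further or supply purified ferredoxin and coupling protein equimolar with the oxygenase. The lysate should remain his reductase source, since a substitute may reduce ferredoxin without supporting turnover. After that, he should check for two irons per αβγ unit and for the small γ subunit, which the earlier peak may lack.

The starting ratio has little evidence behind it and the explanation is unproven, so each pool needs the whole series.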